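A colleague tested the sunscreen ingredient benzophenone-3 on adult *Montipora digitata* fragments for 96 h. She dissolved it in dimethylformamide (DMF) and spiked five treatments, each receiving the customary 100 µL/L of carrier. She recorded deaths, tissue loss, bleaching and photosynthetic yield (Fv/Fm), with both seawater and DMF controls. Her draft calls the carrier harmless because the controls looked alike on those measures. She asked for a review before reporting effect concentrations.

The draft cannot call the carrier harmless, because all four measures can miss DMF stress. Below 100 µL/L, DMF can make this coral eject its mesenterial filaments, the threads it uses for digestion. The recorded endpoints can remain unremarkable at roughly fifteen times that limit. Her controls could therefore match even if every DMF-treated fragment was stressed. Whether this changes benzophenone-3 toxicity is unknown, so I would label the run potentially confounded and repeat it without solvent.

1. Stir excess compound in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour or more, then collect the central 80% with a glass pipette, avoiding particles.
2. Dilute this saturated stock with seawater. Set the spacing with a pilot, since bleaching can begin far below lethal levels.
3. House six fragments per group separately. Include seawater controls and 38 µg/L copper, which should cause bleaching without affecting survival or Fv/Fm.
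4. Transfer fragments to fresh solutions at 48 h. Analyse fresh and aged water, renewing sooner if losses exceed 20%. Report mean measured concentrations if 100 × measured/nominal falls outside 80–120%.
5. Measure bleaching as greyscale brightness gained between standardized photographs, scaled across the experiment as 100 × (value − minimum)/(maximum − minimum).
6. Check negative controls against the proposed limits of no deaths, tissue loss in at most one fragment, initial Fv/Fm of at least 0.45 and bleaching of at most 30%. Conclude from the lower of the bleaching EC50 and the LC50.

If she cannot avoid DMF, she should hold it at about 6 µL/L or less across treatments, keep both controls, and score filament ejection and deep polyp retraction under a stereomicroscope. An excess in the solvent control calls for less DMF. That check matters even at low doses, because the evidence covers one clone and establishes no safe level.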